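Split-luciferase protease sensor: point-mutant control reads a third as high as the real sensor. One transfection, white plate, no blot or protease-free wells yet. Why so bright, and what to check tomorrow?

My best bet is that the luciferase fragments are complementing without being cut, helped by high expression. That background is common, and a threefold window may already be usable, although one transfection cannot establish it. Using less sensor DNA often widens the gap.

Next most likely is that the mutant is still cleaved, since one substitution may only slow the protease, or a cellular enzyme may cut elsewhere in the linker. That usually calls for changing both P1 and P1′ or trimming the linker. For a plum pox or turnip mosaic virus NIa site with valine at both P5 and P4, instead change P2 and P1 to alanine and retest, because a lone P1 alanine can probably serve as P1′ for a cut one residue upstream.

The control could also simply be expressed better, which normalisation will correct. White plates do leak light between wells, but usually far too little to explain a third, unless much brighter wells were adjacent.

Tomorrow, transfect both constructs in triplicate with and without protease, ideally using the catalytically dead enzyme for the latter. If the protease is endogenous, use an inhibitor or knockout cells. Try your present sensor dose, a fifth and a twenty-fifth, keeping total DNA constant with empty vector. Include a second reporter for normalisation and untransfected wells, and leave gaps between groups. Read after 24 to 48 hours, at a fixed time after adding substrate. Set up larger wells alongside for a blot, or blot leftover lysate tomorrow if you have any.

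The protease-free wells are the most informative comparison. If the mutant reads the same with and without protease, and matches the uncut sensor, your control is fine and you are seeing background complementation. If it rises with protease and shows fragments, it is leaky. Fragments without added protease point to a cellular enzyme, while a stronger full-length band points to expression.

Should background remain high at low doses, try a weaker-affinity fragment pair or a circularly permuted design. Judge each version by its fold induction over its own protease-free baseline.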